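Why might a mouse that learns poorly also seem to blink at the wrong moment? A sensitive detector collects random eyelid movements along with trained blinks. In a weak learner these make up more of the record, dragging average latency toward the middle of the search window. More generally, a difference in one trait can surface in a score intended for another.

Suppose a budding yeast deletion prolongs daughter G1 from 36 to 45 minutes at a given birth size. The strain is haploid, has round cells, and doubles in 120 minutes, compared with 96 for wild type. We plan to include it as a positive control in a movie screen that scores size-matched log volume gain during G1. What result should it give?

The screen measures a product of two factors, and both differ between the groups. In such cases the incidental factor can either imitate or erase a change in the interesting one.

| Role | Mouse | Yeast |
|---|---|---|
| Property sought | Blink timing | G1/S control |
| Score | Mean latency | Log volume gain |
| Incidental trait | Weak learning | Slow growth |

The mutant grows at 0.8 times the normal rate for 1.25 times as long. These multiply to one, so expect the positive control to look like wild type. An equally slow strain with normal timing would score 20% low and appear to lack an inhibitor.

The mouse analysis calls for adjusting for blink size, but in yeast you can change the score. Between doubling times of 86 and 124 minutes, G1 duration at matched birth size is nearly independent of growth rate. Record it for at least 100 daughters per strain, and divide the shared birth-size range into ten bins. Subtract the wild-type median from the mutant median in each, and average. At the stated birth size, the control should now show its nine-minute delay.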